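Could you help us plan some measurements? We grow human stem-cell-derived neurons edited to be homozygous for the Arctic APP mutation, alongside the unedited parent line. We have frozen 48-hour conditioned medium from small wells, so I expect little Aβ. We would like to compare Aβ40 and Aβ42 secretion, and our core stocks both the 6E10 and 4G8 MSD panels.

Your edit falls inside the 4G8 epitope, which makes concentrations uncertain without telling us which panel detects more. Keep 4G8 in contention, since background and peptide forms matter too. It appears the more sensitive in young Arctic mouse brain, though that is thinly documented and may not hold in medium. Pool medium from each line, run identical dilution series on both panels, and choose for each peptide by the greatest quantifiable dilution with acceptable linearity and spike recovery. Then calibrate each line with its matching synthetic peptides, or weaker binding could pass for reduced secretion.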